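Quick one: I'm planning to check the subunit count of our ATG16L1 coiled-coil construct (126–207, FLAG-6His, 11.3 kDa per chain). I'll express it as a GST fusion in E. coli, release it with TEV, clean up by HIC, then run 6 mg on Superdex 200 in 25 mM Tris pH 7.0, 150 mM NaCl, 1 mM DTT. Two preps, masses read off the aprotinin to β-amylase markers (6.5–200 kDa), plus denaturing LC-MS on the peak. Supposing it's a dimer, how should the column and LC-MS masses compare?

On paper, a dimer gives 22.6 kDa on the column and 11.3 kDa by denaturing LC-MS, which separates the chains. However, Superdex sorts by hydrodynamic size, and your markers are globular. An 82-residue coiled coil is a rod roughly 12 nm long, and yours also carries floppy tags, so it will elute early. As a rough estimate, it could read 40–70 kDa and pass for a tetramer or larger, in both preps alike.

So expect 11.3 kDa by LC-MS and a column mass well above twice that. Their ratio won't count subunits. For that, use SEC-MALS or sedimentation equilibrium, where a dimer should give about 22.6 kDa regardless of shape.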